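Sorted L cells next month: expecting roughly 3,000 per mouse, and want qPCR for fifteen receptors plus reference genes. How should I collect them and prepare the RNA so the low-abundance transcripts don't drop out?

Sort straight into lysis buffer, extract with a micro-scale kit, and preamplify your targets before qPCR. Three thousand cells is workable, but dividing unamplified cDNA among nearly twenty assays in replicate leaves rare transcripts at only a few copies per well.

Keep dissociation short and the cells cold afterwards. Use a 100 µm nozzle, a viability dye and singlet gating, and collect into low-binding tubes containing 350 µL RLT Plus with 1% beta-mercaptoethanol. Your cells should add only around 10 µL. Vortex immediately, spin, freeze on dry ice and store at -80 °C. Collect an equal number of marker-negative cells from each mouse for comparison.

Extract with RNeasy Plus Micro or an equivalent, eluting in about 14 µL. Many receptor assays cannot span an intron, so genomic DNA removal matters, as does a no-RT control from a spare sample. Skip the NanoDrop, which cannot measure so little, and reverse transcribe the whole eluate with a mix containing random primers.

Preamplify for 12 to 14 cycles with pooled assays and a dedicated mix such as TaqMan PreAmp, using as much cDNA as it permits. Dilute 1:10 to 1:20 and run triplicates. Include three references, such as Hprt, Tbp and Ppia, in the pool. Leave out Gcg, which is extremely abundant, and check its enrichment on a little unamplified cDNA.

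Before next month, rehearse with a few nanograms of intestinal RNA, comparing preamplified results against plentiful unamplified cDNA. Reference-normalised values should agree within about 1.5 cycles. If a receptor still appears only sporadically in sorted cells, pool two or three mice per biological replicate, and report remaining failures as below detection. Should your target list grow much longer, low-input RNA sequencing becomes the better use of these cells.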